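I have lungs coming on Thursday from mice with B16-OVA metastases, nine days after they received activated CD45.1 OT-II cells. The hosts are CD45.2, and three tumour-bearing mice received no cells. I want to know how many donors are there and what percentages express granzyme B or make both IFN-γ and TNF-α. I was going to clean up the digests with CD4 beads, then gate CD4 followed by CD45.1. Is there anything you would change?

Skip the CD4 beads and identify donors by CD45.1 alone among live singlets, setting the cutoff with your three controls. By day nine, many donors in the lung may lack CD4. These tend to carry more granzyme and kill better, yet make both cytokines less often. Discarding them would shrink your count, understate cytotoxicity and exaggerate polyfunctionality, and widening the gate to CD4-dim cells would not rescue them. Calculate every endpoint on all donors first. Then report the CD4-positive and CD4-negative subsets, taking their proportions from unstimulated wells because restimulation can lower CD4.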